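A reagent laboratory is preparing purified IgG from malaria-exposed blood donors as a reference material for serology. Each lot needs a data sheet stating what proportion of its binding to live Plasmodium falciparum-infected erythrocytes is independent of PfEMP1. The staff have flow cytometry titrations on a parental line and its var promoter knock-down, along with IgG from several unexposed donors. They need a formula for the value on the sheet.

Most people would first divide the knock-down reading by the parental reading. Following the fluorescence back to its sources shows why that runs high.

The cytometer sums IgG over all targets. Parental cells therefore give P = A + B, where A comes from PfEMP1 and B from other antigens. Silencing appears incomplete, so knock-down cells give K = L + B, where L comes from lingering PfEMP1. Thus K/P exceeds the desired B/P by L/P. Expect L to rival B, making the stated value about twice what it should be.

To isolate B, we must remove L selectively. Trypsin can do this because sensitivities differ: 10 µg/mL generally cuts PfEMP1, while RIFINs reportedly persist at that dose and are cut at 1 mg/mL. Gently digested knock-down cells then give T ≈ B. An untreated, matched SBP1 knockout, defective in PfEMP1 transport, is the preferred source of T when available. It follows that **the data sheet value is T/P**, and the PfEMP1 share is 1 − T/P.

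To obtain the terms, divide stage-matched pigmented trophozoites from each line into two tubes. Give one PBS and the other PBS containing 10 µg/mL TPCK-treated trypsin. Hold for 15 minutes at 37 °C, stop with inhibitor, and wash. Stain all four preparations with each lot and the unexposed controls at one nonsaturating IgG concentration. Subtract uninfected from infected geometric means, accept lots above the control mean plus three standard deviations on mock parental cells, and deduct each preparation's control mean. Record 1 − K/P as a conservative PfEMP1 share and (K − T)/P as the estimate of L/P.

Support for T ≈ B is modest and indirect. Before issuing values, confirm that both lines approach a common plateau over 0, 5 and 10 µg/mL. Verify by immunoblot that RIFIN and STEVOR remain, with a high-dose lane and an intracellular marker for cell integrity. Collateral antigen loss makes T too low, while trypsin-resistant PfEMP1 invalidates the correction.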